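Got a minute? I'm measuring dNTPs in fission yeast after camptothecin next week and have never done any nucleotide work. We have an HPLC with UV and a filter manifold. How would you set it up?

I'd use rapid filtration, cold TCA extraction, boronate cleanup and anion-exchange HPLC. The cleanup matters because ribonucleotides otherwise swamp the small dNTP peaks.

Grow three independent cultures to mid-log phase and split each between DMSO and about 30 µM camptothecin, sampling at zero, two and four hours. Take roughly 400 million cells per sample, counting them with a viability stain because treated cells elongate and make OD misleading, while dead ones lose their nucleotides. Fix a few for flow cytometry, since pools vary through the cell cycle.

Collect on a 0.8 µm nitrocellulose filter, plunge it straight into 700 µL of ice-cold 12% TCA with 15 mM magnesium chloride, and snap-freeze. Aim for under a minute. Thaw on ice, vortex for 15 minutes in the cold room and spin cold. Extract the supernatant twice with about an equal volume of trioctylamine in Freon or chloroform (roughly 1:3), keeping the upper aqueous layer and checking that its pH is above 5.

Save a twentieth for NTPs and ADP. Adjust the rest to pH 8.9 with ammonium carbonate and pass it through boronate resin equilibrated in the same buffer (50 mM, with 15 mM magnesium chloride). The dNTPs flow through. Adjust to pH 3.4 and inject 100 µL onto a strong anion-exchange column. Start with 0.35 M potassium phosphate, pH 3.4, with 2.5% acetonitrile at 1 mL/min, reading at 260 nm.

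Quantify against standards and report each dNTP per intact cell. Slowed replication can leave unused dNTPs to accumulate, but responses vary between systems, so check all four. Report relative to total NTPs as well only if those stay steady per intact cell, since rising NTPs can mimic dNTP depletion.

If you only have a C18 column, tetrabutylammonium ion pairing works, though you should dedicate the column to it. If peaks are too small, use more cells or switch to a polymerase assay or LC-MS.

Do a practice run this week on untreated cells, spiking one extract before cleanup to check recovery and peak identity. You want a measurable dGTP peak, usually the smallest, and ATP well above ADP.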